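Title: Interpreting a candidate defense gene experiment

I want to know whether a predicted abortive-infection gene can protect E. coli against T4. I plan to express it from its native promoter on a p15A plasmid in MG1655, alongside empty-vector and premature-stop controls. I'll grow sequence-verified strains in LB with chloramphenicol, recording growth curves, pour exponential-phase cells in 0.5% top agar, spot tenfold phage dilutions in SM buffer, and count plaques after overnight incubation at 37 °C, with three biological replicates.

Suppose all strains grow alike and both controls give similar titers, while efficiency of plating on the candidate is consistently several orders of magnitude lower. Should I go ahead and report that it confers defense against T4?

What, other than protection, could remove several orders of magnitude of plaques? I would first suspect an unhealthy lawn, because abortive-infection proteins can be toxic and T4 multiplies less well in slowly growing cells. However, the strains grow alike, and all are plated in exponential phase. Chloramphenicol and plasmid carriage are shared with the controls, so neither explains a loss confined to the candidate.

Next I'll compare phage and cell numbers. A spot covers very roughly a hundred thousand to a million cells, while a concentrated drop might deliver ten million phage. That could clear the lawn through lysis from without, or through mass abortive death, without productive infection. But you are counting plaques across a dilution series, and the controls become countable where cells vastly outnumber phage. Clearing in the strongest spots could limit how large a reduction you can measure, but would not explain missing plaques at the intermediate dilutions.

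Gene dosage is another possibility, since p15A gives roughly ten to fifteen copies per cell. Protection could be stronger than it would be from one chromosomal copy, even with the native promoter. Your question, though, is whether the gene can protect E. coli, and this construct tests that. The premature-stop control carries almost identical DNA and plates like the empty vector, which ties the effect to the intact coding sequence.

Finally, reduced plating could reflect blocked adsorption, interference with phage replication, or death of infected cells before progeny form. This assay cannot distinguish those mechanisms, which would matter if you were claiming to have demonstrated abortive infection. Your proposed claim is defense, and each of them would restrict T4 propagation.

Given those results, I would go ahead and report that the gene confers defense against T4 in MG1655 under the conditions tested. I'm confident that the risk of an artifact producing so large and specific a reduction is low.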